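Watch cargo leave a cell's Golgi at normal speed without the sorting factor AP-1, and you might decide that AP-1 does nothing for export. In fact, the cargo is escaping through tubules drawn out along microtubules, which conceal the sorting failure.

Similarly, blocking the enzyme plasmin can barely alter the clipping of the surface protein annexin A2, since another protease leaves a fragment of almost identical size. Both measurements lump together the work of two agents.

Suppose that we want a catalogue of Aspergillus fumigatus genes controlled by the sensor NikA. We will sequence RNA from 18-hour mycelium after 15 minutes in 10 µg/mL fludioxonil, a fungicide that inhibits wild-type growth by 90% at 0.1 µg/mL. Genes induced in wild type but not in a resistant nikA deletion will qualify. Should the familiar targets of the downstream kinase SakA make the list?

This filter treats whatever survives a deletion as unrelated to it, which fails if a substitute produces the same output. NikA is our AP-1 or plasmin, and surplus fungicide recruits the substitute. Expect real targets to be discarded because they also rise, more weakly, in the mutant.

Their induction requires NikA at one and ten times the growth-inhibiting dose, but partly bypasses it at the proposed hundredfold excess. With the bypass unidentified, concentration is the practical handle. First measure a few known targets in both strains with vehicle and 0.1, 1 and 10 µg/mL. Then sequence at the lowest dose that clearly induces wild type while leaving the mutant unchanged.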